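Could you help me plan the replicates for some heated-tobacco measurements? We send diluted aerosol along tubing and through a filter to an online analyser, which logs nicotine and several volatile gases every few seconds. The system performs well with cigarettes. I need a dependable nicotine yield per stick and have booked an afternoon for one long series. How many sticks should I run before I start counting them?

Count from the first stick, using clean tubing and a fresh filter. Heated-tobacco deposits can trap increasing amounts of nicotine even where cigarettes behave well, so waiting for a plateau risks a low answer.

Run a pilot of at least ten sticks, plotting integrated nicotine yield and its peak delay behind a volatile gas such as acetaldehyde. Keep only those before the delay increases or the yield drops, perhaps three or four, although you must establish this on your rig. Spend the afternoon repeating that short run, cleaning and changing the filter each time, and average the run means.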